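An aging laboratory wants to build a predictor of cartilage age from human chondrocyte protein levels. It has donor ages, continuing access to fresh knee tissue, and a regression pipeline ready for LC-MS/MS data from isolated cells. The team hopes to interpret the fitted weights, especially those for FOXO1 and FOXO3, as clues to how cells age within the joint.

Write each measured log abundance as native level plus isolation response. Regression sees only their sum, so any age dependence in that response enters the weights. FOXO1 and FOXO3 both fall during live digestion.

The response reflects synthesis, signaling and degradation. Short digests with translation inhibitors stop only synthesis. Shrinking the whole term therefore calls for arresting the cells beforehand: immerse fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash, then digest. Cells remain recoverable, providing some 7,000 quantifiable proteins. Train on those, recognizing that they only approximate native levels.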